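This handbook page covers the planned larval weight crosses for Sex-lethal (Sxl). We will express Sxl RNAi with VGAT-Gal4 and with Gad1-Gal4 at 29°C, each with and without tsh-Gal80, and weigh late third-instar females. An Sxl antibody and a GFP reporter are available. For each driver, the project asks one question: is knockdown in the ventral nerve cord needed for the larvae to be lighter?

Use the standard tsh-Gal80 comparison. These drivers cause trouble when a shared size phenotype is credited to the same GABAergic neurons, because their third-instar patterns are only partly GABA-positive and only VGAT-Gal4 includes the brain's insulin-producing cells. This project asks separately for each driver whether nerve cord knockdown is needed. That answer does not depend on which brain cells contribute.

1. **Build four genotypes per driver.** Use the driver alone, with RNAi, with tsh-Gal80, and with both. Add an RNAi-only control. These separate the knockdown from any effects of the insertions themselves.
2. **Check the reporter with and without tsh-Gal80.** GFP should disappear from the driver's nerve cord cells and persist in its brain cells. The comparison relies on that division.
3. **Stain knockdown females for Sxl.** With tsh-Gal80, the protein should be preserved in the cord and still depleted in the targeted brain cells. Otherwise, a persisting phenotype could just reflect failed protection.
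4. **Rear all genotypes side by side at 29°C.** Use timed egg collections, equal densities, one food batch and several independent vials, since temperature, crowding and diet all affect size.
5. **Stage, sex, rinse, dry and weigh the larvae.** Keep females separate from males, whose lower mass would confuse the comparison.
6. **Calculate the deficit with and without tsh-Gal80.** Measure each against its matching no-RNAi control, and compare the two deficits directly, with vials as replicates. This tests whether protecting the cord changes the effect.
7. **Read each driver's result on its own.** A deficit that disappears means cord knockdown is needed. One that stays the same means it is dispensable, and one that shrinks means it is needed for the full effect.

Once protection is verified, record that verdict under each driver's name and close the experiment.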